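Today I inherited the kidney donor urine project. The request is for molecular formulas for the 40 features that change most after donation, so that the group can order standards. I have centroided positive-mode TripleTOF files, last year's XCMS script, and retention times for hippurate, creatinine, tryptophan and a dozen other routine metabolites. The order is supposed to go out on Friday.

A formula is only as good as its neutral mass, and CAMERA can infer that only from two or more related ions. So I need to know whether the script kept the weak ones. If it leaves centWave's prefilter at `c(3, 100)`, most adducts and fragments in these files could be gone, even with nearly every expected protonated peak present.

I'll write down the companions of the routine metabolites from raw spectra, overlaying chromatograms to confirm co-elution. Then I'll rerun with `prefilter = c(0, 0)`. Merely reducing `snthresh` would be pointless, as the traces are discarded before that test. The evidence behind this is narrow, so I'll score both runs by companions retained and correct masses, and settle on the strictest settings that preserve my list.

For grouping, I'll start with `groupFWHM` and loosen `groupCorr` wherever it breaks known pairs. Any of the 40 that remains alone gets only a provisional [M+H]+ assignment. I also need to inspect apparent water losses, because creatinine weighs exactly what dehydrated creatine does. Formula fitting comes after that.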